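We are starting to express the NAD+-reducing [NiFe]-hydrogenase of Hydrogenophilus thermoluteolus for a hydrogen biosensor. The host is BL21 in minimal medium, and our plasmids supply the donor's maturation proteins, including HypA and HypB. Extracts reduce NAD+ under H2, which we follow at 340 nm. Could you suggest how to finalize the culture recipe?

Titrate nickel in this very strain, using 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 with three cultures apiece. Hold induction and harvest constant, note growth, and lyse under argon. Convert each slope to U/mg as (ΔA340/min × reaction mL)/(6.22 × light path in cm × mg protein). Take the lowest dose that achieves peak activity, then compare harvest times.

Copying a Cupriavidus necator recipe is unreliable because even its enzymes disagree, for reasons still unknown. Its soluble hydrogenase in M9 autoinduction needs just 1 µM, permease or not, and gains nothing or loses activity at 25–100 µM. Its regulatory hydrogenase under IPTG can benefit from 100 µM even with a permease. The evidence is limited and mixed across labs, so only your measurements can place your enzyme.

If activity stays modest, try adding the permease HoxN1 and titrate again. For the Cupriavidus soluble enzyme, it gives a two- to threefold gain that extra nickel cannot, although extra nickel does partly offset missing HypA and HypB.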